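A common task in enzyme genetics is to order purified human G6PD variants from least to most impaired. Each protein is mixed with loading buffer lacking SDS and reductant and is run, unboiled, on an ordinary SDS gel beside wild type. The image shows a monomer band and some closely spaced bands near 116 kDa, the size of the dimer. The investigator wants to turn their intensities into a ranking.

Functional G6PD mostly comes apart on this partially native gel, giving roughly 70% monomer and 30% dimer. Severe variants with impaired structural NADP+ binding persist as a slower, dysfunctional dimer. Although monomers are inactive, ranking by surviving dimer can therefore put the worst proteins first. The slow band is inferred to be a distorted dimer that has an obstructed substrate pocket and cannot form tetramers.

1. Incubate all proteins identically, since buffer and ligands shift oligomerization. Use, for example, 850 nM protein in 50 mM Tris (pH 7.4) and 150 mM NaCl for 30 minutes at 23 °C. Include wild type and, ideally, the defective control K403Q.
2. Resolve the 116 kDa region and box its top, middle and bottom bands separately. Box the monomer too. This step matters most, because a single dimer box mixes defective and normal species.
3. Subtract background and calculate each fraction as band / (top + middle + bottom + monomer) within its lane.
4. Compare each fraction with wild type over at least three independent runs, using one-way ANOVA with Dunnett's test.
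5. Flag variants with more top dimer and less monomer. Treat more top dimer as worse, but only provisionally, because evidence for a graded relationship is thin.
6. Leave normal-looking variants tied until specific activity and thermostability separate them. Milder defects often leave the gel unchanged.
7. Verify that the mobility difference vanishes on fully denaturing SDS-PAGE.

Results from other laboratories are mixed, and gel fractions are not solution populations, so check flagged variants for low activity and for loss of tetramer by size-exclusion chromatography. The reference proportions apply to Western blots, and Coomassie staining needs its own wild-type baseline. Cross-linked samples and other proteins require separate validation.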